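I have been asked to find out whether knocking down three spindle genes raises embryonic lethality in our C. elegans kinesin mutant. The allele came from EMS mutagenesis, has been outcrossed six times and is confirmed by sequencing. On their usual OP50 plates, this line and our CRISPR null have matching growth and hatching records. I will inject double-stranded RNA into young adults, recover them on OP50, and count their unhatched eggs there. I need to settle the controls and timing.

Hatching counts like these reflect the mother's genotype, the knockdown and the food she eats. Her genotype includes anything left over from mutagenesis, which deserves special attention when a line checked on OP50 moves to HT115 for feeding RNAi. A second mutation that was nearly silent can then make worms slow and poorly fertile even on empty vector. For that design, I would first compare the line with an independent allele on pure HT115.

My RNA goes in through a needle, however, and the animals eat OP50 throughout. The line already matches an independent null on that food. There is no change of diet to expose anything, so I can use our existing schedule.

I will inject mutant and wild-type adults with each RNA or with a control RNA that has no worm target. After a day of recovery, I will collect eggs from individual mothers and count those still unhatched a day later. Then I will compare each knockdown with its own genotype's control and ask whether lethality rises more in the mutant.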